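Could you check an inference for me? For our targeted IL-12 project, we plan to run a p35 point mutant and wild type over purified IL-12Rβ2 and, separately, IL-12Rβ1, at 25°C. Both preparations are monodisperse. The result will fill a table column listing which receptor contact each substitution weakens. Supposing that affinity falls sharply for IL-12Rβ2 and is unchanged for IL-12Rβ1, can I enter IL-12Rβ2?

You are measuring an assembly one piece at a time, which can hide binding that the remaining pieces would support. The DNA-binding fingers of the fly protein CTCF, for instance, miss some sites that the whole protein binds, possibly for want of extra contacts or proper folding.

Your mutant may similarly bind whole cells well, probably through p40 and IL-12Rβ1. That would matter if you were choosing a mutant for antibody rescue, where you want cell binding to be lost, and weak binding to one chain is not enough.

Your column, though, asks only which contact is damaged. Whatever holds the mutant on a cell, it would still bind IL-12Rβ2 less well than wild type does under identical conditions. Locating a defect is the proper use of single-chain measurements, so run them as planned and, given that result, enter IL-12Rβ2.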